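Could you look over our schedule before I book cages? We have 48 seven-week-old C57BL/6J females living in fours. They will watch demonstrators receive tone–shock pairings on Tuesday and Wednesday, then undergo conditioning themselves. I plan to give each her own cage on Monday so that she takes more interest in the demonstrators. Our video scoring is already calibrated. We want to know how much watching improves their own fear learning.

Freezing in C57BL/6J observers depends partly on their recent housing. Isolation starting just a day before observation weakens their later fear acquisition, so Monday's move could shrink the benefit you want to measure.

Keep the foursomes stable for two to four weeks, apart from demonstrators, and move each intact into a clean cage on Monday.

On Tuesday, prime each observer with five minutes in the chamber and one unsignaled shock (0.5 mA, two seconds). Let her watch two demonstrators receive ten pairings while her cagemates wait outside the room. Return her to those cagemates overnight.

On Wednesday, repeat the observation, hold her alone for only about 15 minutes, and give five tones followed by five pairings. Calculate percent freezing as 100 times seconds immobile divided by seconds scored, excluding shocks. Trials 7–10 measure direct acquisition. Compare them with those of identically housed and primed controls whose demonstrators receive only tones or unpaired tones and shocks.

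The housing evidence is thin and comes from mixed-sex cages. To check it in your females, cross housing with observation and test the interaction.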